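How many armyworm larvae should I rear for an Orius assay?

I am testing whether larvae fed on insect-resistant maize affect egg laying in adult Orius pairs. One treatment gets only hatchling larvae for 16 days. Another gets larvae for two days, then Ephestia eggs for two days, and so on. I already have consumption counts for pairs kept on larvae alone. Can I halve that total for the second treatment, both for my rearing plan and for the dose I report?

Counts like yours come from bugs that are chronically underfed, because small caterpillars are poor food and they get nothing better. A bug coming off two days of moth eggs is in a different state. It appears to live on reserves and ignores most larvae, even when they are the only food in the dish. Halving your total could overestimate intake about threefold.

First, compare fecundity on each food alone. If eggs support several times as much laying as larvae do, expect strong suppression.

Next, estimate consumption per larval period as r × B, where B is your two-day count on larvae alone. Start with r near 0.3, or near 0.1 if you ever offer both foods together. If B were 10, you would expect about 3 eaten. Still offer a surplus, and rear for the number offered. At 20 larvae per change, that means 80 per alternating pair and 160 per larvae-only pair, plus those for controls.

Overall relative intake is r × f, where f is the fraction of time larvae are available. Yours is 0.3 × 0.5, or about 15%. This also approximates relative dose, provided larvae are drained equally completely in both treatments.

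Include larvae alone, eggs alone, no prey, and eggs alternating with no prey. If that last group does as well as the one alternating eggs with larvae, the larvae add little nutrition. Start half the alternating pairs on each food.

These starting ratios have a narrow evidence base, so settle r in a pilot lasting several cycles. Offer equal numbers of larvae across treatments, count survivors at every change, record predator deaths, and correct for escapes and background mortality using dishes without bugs.

Finally, check consumption before calling a weaker effect tolerance, since the bugs may just have avoided the larvae. Keep larvae alone as your worst case, and remember that harm remains possible under alternation.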